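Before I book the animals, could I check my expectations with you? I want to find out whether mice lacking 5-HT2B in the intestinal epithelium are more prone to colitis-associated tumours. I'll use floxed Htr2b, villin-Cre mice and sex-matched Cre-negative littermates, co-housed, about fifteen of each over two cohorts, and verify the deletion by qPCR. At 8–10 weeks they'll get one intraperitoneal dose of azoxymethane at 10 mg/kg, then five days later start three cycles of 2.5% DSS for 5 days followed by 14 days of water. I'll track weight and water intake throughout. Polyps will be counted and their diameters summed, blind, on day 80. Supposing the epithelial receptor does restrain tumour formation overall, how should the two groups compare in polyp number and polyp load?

The knockouts should have more polyps per colon and a higher summed diameter than their Cre-negative littermates, mostly in the distal and middle colon. The extra polyps will raise the load even if each is no bigger, so average polyp size needn't increase.

I do wonder about villin-Cre switching on before birth, since the epithelium will have developed without the receptor. To overturn the prediction, though, that would have to produce a lasting protective change large enough to cancel the loss of tumour restraint. Nothing you've described suggests one, and the deletion spares the receptor in enteric neurons and smooth muscle. You're also asking whether mice lacking the epithelial receptor are more susceptible, and any developmental contribution would be part of that susceptibility. Timing would only need separating for a later claim specifically about adult signalling.

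The rest supports a fair comparison. Co-housed littermates share their background and much of their microbiota, sex is matched, and the counts are blind. Three DSS cycles after azoxymethane should give readily countable tumours by day 80. Counts vary a good deal between mice, so expect overlapping groups, with fifteen each being reasonable for a difference of roughly one standard deviation or more.

I'd book the animals as planned and analyse number and load per mouse, with cohort and sex included in the model.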